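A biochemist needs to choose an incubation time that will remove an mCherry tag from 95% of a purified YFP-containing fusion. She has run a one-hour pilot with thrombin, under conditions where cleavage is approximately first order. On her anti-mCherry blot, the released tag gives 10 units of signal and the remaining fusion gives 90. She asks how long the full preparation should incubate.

The time is ln(0.05)/ln(1 − f) hours, where f is the pilot's cleaved fraction. Product signal is P = af and precursor signal is U = b(1 − f), with a and b their detection responses. Writing k = a/b gives f = P/(P + kU).

The plain ratio assumes k = 1 and predicts 28 hours. However, free mCherry can be severely under-detected. A hypothetical k of 0.1 predicts four hours.

Before scheduling, measure k as product signal over precursor signal from equal fully cleaved and uncleaved loads on one membrane. Otherwise, establish f through anti-GFP blotting and control-scaled FRET loss.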